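Dear student,

When a stronger treatment brings no improvement, have you reached the material's limit? Consider dried root in a chilled mill with a magnetic impactor. At maximum rate, extra grinding stops making the powder finer, yet slowing down can improve it, possibly because the impactor then has time to complete each stroke.

Or consider a stalled cellulose-cutting copper enzyme. Supplying both new enzyme and more of its reducing agent looks like the best possible rescue. It can give less product than enzyme alone, probably because the surplus generates damaging peroxide. In neither case does the greatest effort reveal the best attainable result.

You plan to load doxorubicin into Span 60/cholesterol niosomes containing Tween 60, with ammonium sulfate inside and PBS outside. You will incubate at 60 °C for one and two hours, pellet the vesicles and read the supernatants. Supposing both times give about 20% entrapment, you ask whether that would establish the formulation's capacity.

Both samples get the same strong treatment, and prolonging an excessive treatment cannot expose its cost. Your second hour is like more grinding at top speed, while your gradient, like the enzyme, may already be spent. You could therefore underestimate capacity badly.

With Solutol in place of your Tween, niosomes take up more doxorubicin at room temperature than at 60 °C, apparently because heat dissipates the gradient. I can only suspect this of yours, so compare both temperatures at 15, 30 and 60 minutes. Try 0.1 M Tris, pH 9.0, outside as well, since it roughly doubles measured entrapment over PBS in the Solutol formulation. Not all of that uptake requires a gradient, so please include vesicles with Tris inside and out.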